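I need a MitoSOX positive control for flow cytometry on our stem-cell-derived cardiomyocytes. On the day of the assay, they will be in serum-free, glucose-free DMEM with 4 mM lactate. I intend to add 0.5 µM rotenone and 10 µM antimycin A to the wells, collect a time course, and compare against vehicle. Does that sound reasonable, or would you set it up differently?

Go ahead and add the drugs to the existing medium. Extra preparation matters for glycolytic cancer cells, where glucose can mask the response to 4–6 hours of these inhibitors, and a large rise may require inhibitors and glucose withdrawal together. Your cells are respiring on lactate with no glucose present, so that masking cannot occur.

Start sampling within the first half hour, since they will tolerate respiratory blockade poorly. Results vary across labs, so check the live-cell median against vehicle and take the earliest clear increase.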